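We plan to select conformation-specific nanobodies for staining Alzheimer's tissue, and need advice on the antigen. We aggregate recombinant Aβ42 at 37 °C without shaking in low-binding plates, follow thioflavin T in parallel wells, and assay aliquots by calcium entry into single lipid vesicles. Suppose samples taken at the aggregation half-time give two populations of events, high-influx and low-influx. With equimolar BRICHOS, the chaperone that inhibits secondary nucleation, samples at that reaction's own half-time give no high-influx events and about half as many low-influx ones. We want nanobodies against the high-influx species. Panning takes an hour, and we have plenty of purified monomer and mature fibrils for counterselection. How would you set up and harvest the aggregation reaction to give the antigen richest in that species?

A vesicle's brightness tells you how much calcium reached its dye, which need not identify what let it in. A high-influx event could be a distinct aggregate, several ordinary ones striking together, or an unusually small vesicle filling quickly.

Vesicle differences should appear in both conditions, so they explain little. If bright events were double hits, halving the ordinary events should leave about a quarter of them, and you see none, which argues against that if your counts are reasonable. A distinct aggregate is therefore likely, but would you still detect it with a chaperone attached? The surviving weak events argue against BRICHOS protecting all membranes. They leave it entirely possible that it silences one kind of particle. A silenced primary oligomer and a secondary oligomer that never formed would look identical, so this experiment cannot tell you whether fibrils help or hinder production.

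The rest comes from a small body of experimental evidence on Aβ42 and cannot be worked out from your counts. The strongly permeabilising form tends to appear before much fibril exists, mainly through primary nucleation, and BRICHOS can disarm it once formed. Fibril growth chiefly supplies the weak form, so seeding enriches the wrong antigen. Comparing a late-lag aliquot with a seeded one on your vesicles would reveal this.

Start from seed-free monomer under your usual quiescent conditions, with no chaperone, and collect dye-free wells near the end of the lag. Use that material at once, made afresh each round, after counterselecting on monomer and fibrils. Before committing the library, make that aliquot comparison and confirm that bright events persist for an hour in panning buffer. I am fairly confident this is the richest harvest, although the species is transient and some may decay.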